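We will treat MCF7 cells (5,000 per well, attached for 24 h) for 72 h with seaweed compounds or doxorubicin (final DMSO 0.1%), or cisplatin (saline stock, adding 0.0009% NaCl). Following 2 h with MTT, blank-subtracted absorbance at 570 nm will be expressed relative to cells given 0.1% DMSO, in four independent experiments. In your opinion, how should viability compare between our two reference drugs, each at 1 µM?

I'll start with the solvents, since the cisplatin wells are compared with a vehicle they never receive. The added 0.0009% NaCl is about 0.15 mM, against more than 100 mM already in the medium, so it cannot meaningfully change osmolarity or cisplatin activation. DMSO at 0.1% usually shifts MCF7 growth by a few percent at most. That cancels for doxorubicin and might slightly flatter cisplatin viability, but it would take tens of percent to upset the ranking. DMSO can also bind platinum and inactivate cisplatin, which the saline stock avoids.

Next I wonder whether doxorubicin affects the readout itself. It is red, but at 1 µM its absorbance at 570 nm is a few thousandths at most, negligible beside the formazan. Cells it arrests can enlarge and keep reducing MTT, so the signal may overstate cell number. That could narrow the gap, but is unlikely to close it when controls have had two or three doublings.

That leaves me with potency. Doxorubicin accumulates in cells and poisons topoisomerase II, typically halving the MCF7 signal at roughly 0.1 to 1 µM over 72 hours. Cisplatin enters less readily, some is lost to serum proteins and cellular thiols, and it usually needs roughly 5 to 30 µM for the same effect.

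I therefore expect clearly lower viability with doxorubicin, roughly 20 to 50% of control, against roughly 85 to 100% with cisplatin. The shared DMSO control is adequate for this comparison. Little response to 1 µM cisplatin would be normal, so if you want it to act as a positive control for killing, add a concentration around 20 to 50 µM.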